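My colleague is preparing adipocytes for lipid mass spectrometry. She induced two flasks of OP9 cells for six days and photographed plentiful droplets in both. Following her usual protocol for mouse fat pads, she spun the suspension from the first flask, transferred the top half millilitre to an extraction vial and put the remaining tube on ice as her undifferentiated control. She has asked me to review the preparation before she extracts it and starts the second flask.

The extraction should wait, because her control probably contains the adipocytes. Flotation suits mature cells taken from tissue, but an OP9 pellet at day six typically includes every stage, from about 7 to 40 µm, with plenty of cells over 35 µm. Her vial may contain little besides buffer.

Skimming can work for cultured human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells. Nobody knows why cultures behave differently, so she should inspect both existing samples, then handle the second flask as follows.

1. Mix the suspension and withhold an aliquot from the centrifuge.
2. Spin the remainder gently. Retain pellet and liquid, and examine both, including the surface, for cells containing a nucleus and abundant lipid.
3. Compare the pellet's cell numbers and diameters against the aliquot, concentrating on those over 30 µm. If some are absent, search the upper material. Free oil points to rupture.
4. Score maturity by droplet appearance together with diameter. A lipid dye alone also marks many small cells.
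5. Should a floating layer appear, lift it off and wash it. If the adipocytes pellet as expected, or she wants a specific size class, separate gently by size. A deterministic lateral displacement array steers large cells aside between micropillars and loses under a tenth. A fluorescence sorter can cost about half at 10 psi and nearly everything over 30 µm at 20 psi.
6. Calibrate the array on her own cells. For OP9, 42 µm gaps and a one-fifteenth row shift give a cutoff near 19 µm. Stir and filter the feed, then spin gently to undo the roughly fortyfold dilution.

Support for pelleting is descriptive and mostly limited to OP9, so she cannot assume full recovery. The unspun aliquot is her check, and she should repeat it with any new line, longer induction or denser medium.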